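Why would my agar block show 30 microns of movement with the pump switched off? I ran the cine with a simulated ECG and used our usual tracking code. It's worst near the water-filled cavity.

It's probably apparent motion, because tracking reads any intensity change as displacement. Water keeps moving after the pump stops, and gradient vibration stirs it, so its signal fluctuates and ghosts into nearby agar.

Let the phantom settle for 30 minutes and rescan twice, swapping the phase encoding direction the second time. If the pattern rotates, it's ghosting. If settling helps, it was residual flow. Either way, mask out the cavity plus two voxels before tracking. An early-frame spike suggests signal settling after each trigger, so try retrospective gating.

Also track copies of one frame with realistic noise added. Getting 30 microns there means it's your noise floor, so average more. Otherwise, if it persists, pad the phantom against vibration and try gel in the cavity.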